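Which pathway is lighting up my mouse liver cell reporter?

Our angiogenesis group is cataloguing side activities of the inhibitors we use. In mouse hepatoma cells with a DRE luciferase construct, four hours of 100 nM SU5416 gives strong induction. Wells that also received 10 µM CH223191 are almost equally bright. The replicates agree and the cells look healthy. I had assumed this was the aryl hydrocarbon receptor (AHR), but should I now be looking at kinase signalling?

Readings like these arise when a potent agonist meets an antagonist that blocks only some ligands well. SU5416 acts through AHR yet largely escapes CH223191 in short hepatoma assays, so nearly full signal is expected even at a hundredfold excess. Before chasing kinases, test whether induction disappears in AHR-deficient cells and returns when the receptor is restored. Reports differ between labs and the evidence is limited, so also calibrate the antagonist yourself. Run an SU5416 dilution series with and without it, and confirm on the same plate that it inhibits 1 nM TCDD.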